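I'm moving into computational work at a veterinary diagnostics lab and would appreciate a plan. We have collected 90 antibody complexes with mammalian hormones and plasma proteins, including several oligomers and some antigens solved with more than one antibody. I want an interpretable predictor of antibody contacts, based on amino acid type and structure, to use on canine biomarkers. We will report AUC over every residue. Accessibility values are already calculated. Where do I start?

Most people would first discard buried residues, compare epitopes with the remaining surface, and add accessibility as its own feature. That tends to lower your kind of AUC. Summed amino acid scores owe much of their strength to the different compositions of surface and core, whereas epitopes differ little from other surface. Stricter filtering loses more, and refitting an exposure term does not close the gap.

Begin by grouping antigens into homologous families and assigning whole families to folds. Fit and tune only on training folds. For geometry, use each biological assembly with the antibody removed.

Next comes the decisive step. Mark residues within 4 Å of antibody as epitope, and count every other antigen residue as background, without filtering or matching by accessibility. Down-weight redundant sequences, add pseudocounts, and obtain L(a) = log[p_epitope(a)/p_background(a)] for each amino acid.

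Give each residue the score S = Σ(1 − 0.8d/k)L, summing over residues whose Cα distance d is within k. Try radii from 4 to 28 Å, expecting something near 22 Å. Skip smoothing along the sequence.

Then form (1 − α)S + α × exposure and tune α. Start with minus the number of neighbours in the half-sphere facing the side chain. Judge exposure measures in combination with S, because one that is weak alone may complement it best. Expect roughly 0.01 extra AUC.

When testing a complex, remove that antigen's other known epitopes from the negatives. Evaluate S, exposure and the blend on identical folds, calculating AUC per antigen, averaging within families and pairing comparisons by family. Accept a filtered table only if it wins there. Examine confident false positives for missing subunits, glycans or membrane.

Finally, avoid presenting L as pure antibody preference, since it partly recognises surfaces. If you later need to rank only exposed residues, the better background is unsettled, so test both using surface-only AUC.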